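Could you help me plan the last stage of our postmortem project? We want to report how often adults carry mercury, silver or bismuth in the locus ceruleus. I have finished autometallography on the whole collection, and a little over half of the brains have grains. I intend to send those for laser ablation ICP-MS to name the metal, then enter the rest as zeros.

Those zeros would understate your prevalence. Perhaps half or more of grain-free cases will map positive, chiefly for silver, probably because the stain cannot develop every chemical form. That figure is tentative, so measure it in your collection.

First, ablate an adjacent section from every brain. Second, score the techniques separately and report all four outcomes, keeping stain-only cases because ablation misses trace deposits. Third, before calling any grains silver, repeat the stain after potassium cyanide pretreatment, with proper cyanide precautions. Maps merely suggest candidates, whereas this treatment strips silver and leaves mercury and bismuth.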